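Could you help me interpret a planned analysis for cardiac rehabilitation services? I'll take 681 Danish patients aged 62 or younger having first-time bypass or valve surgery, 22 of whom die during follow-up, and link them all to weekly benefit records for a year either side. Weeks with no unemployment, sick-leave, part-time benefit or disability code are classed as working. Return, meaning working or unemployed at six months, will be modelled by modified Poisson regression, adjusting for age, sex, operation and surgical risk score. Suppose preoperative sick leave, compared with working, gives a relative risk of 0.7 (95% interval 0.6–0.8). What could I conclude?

Because work is inferred from the absence of benefits, I would first consider the deaths. Someone who dies stops receiving payments and could be counted as working. However, there are only 22 deaths among 681 patients, about 3%, and only those before six months affect this outcome.

As a rough illustration, take two equal groups with return rates of 60% and 85%, and suppose all 22 had been wrongly counted as returning. Correcting this would move the relative risk to about 0.63 if every death were in the sick-leave group, or 0.76 if every death were in the working group. Even those extremes leave a clear association. If deaths are commoner among those on sick leave, as seems likelier, the error would slightly understate the gap. Code them as not returned, and expect much the same estimate.

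Modified Poisson regression gives a ratio of probabilities, so you can read the result directly, remembering that your definition of return includes being unemployed but available for work.

You could conclude that patients on sick leave before surgery are about 30% less likely to be back in the workforce at six months, plausibly 20% to 40% less, than those who were working, after adjustment for age, sex, operation and surgical risk. Whether or not the leave itself is the cause, it is a useful, readily available marker of who may need extra vocational support during rehabilitation.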